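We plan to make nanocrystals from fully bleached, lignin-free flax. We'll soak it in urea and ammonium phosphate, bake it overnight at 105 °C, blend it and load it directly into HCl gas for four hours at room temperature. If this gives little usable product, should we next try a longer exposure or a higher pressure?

Lignin is the usual suspect with flax, but yours has none. I'd look at the direct transfer from oven to reactor. Whatever one treatment leaves unfinished travels into the next, and a mixture may not survive conditions that the pure material tolerates.

Your bake probably leaves much of the urea behind. With sodium phosphate formulations, undercured cellulose blackens almost instantly and permanently in HCl gas, even when dry and white, apparently because of urea or its breakdown products. Your ammonium salt probably carries the same risk, so more acid could simply ruin more flax.

Try a longer cure first. Record the initial dry solids, heat at 105 °C with ventilation, and weigh periodically until the steady decline has ended and the mass nearly levels off. Allow two to three days, letting your own curve decide. Then blend, let the powder regain about 6% moisture, and gas a small portion. It should darken only slightly. If it turns black, cure the rest longer.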